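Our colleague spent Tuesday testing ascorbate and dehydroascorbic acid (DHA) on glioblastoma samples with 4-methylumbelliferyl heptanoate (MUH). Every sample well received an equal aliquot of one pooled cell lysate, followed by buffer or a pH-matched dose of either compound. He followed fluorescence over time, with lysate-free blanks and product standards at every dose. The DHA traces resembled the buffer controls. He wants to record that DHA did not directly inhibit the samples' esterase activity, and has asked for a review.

His reading is appropriate, and the ordinary rate analysis will do.

An unchanged MUH signal under DHA can mislead when it stands in for the number of cells in a treated culture. Glioblastoma wells can contain fewer cells and still give about the same total esterase activity. In that setting, the same wells should be stained for protein with sulforhodamine B, and parallel wells should be counted.

Here, every well received the same amount of one lysate. Nothing could grow, die or detach, and esterase activity is itself the quantity he wants to know. A protein stain would only repeat what he fixed by pipetting. He should finish as follows.

1. He should subtract the matching lysate-free blank from each trace to remove background fluorescence and spontaneous substrate breakdown.
2. He should select an early interval over which the traces are straight and within the reader's range, and fit a slope for each well.
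3. He should divide each slope by the slope of the product standard curve at that dose. This converts fluorescence per minute into product per minute and allows for any quenching by the compound.
4. He should calculate remaining activity as 100 × treated rate / buffer control rate, using these corrected rates.
5. He should plot the mean and spread against concentration for each compound, noting that the wells are technical replicates of a single preparation.

If the calculated rates bear out the overlapping traces, he can write that DHA caused no detectable inhibition of MUH hydrolysis in this lysate. The entry should give the dose range, substrate concentration and contact time, since the conclusion applies to those conditions. His proposed statement concerns enzyme activity and makes no claim about the survival of intact cells, so it can go into the record without a second assay.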